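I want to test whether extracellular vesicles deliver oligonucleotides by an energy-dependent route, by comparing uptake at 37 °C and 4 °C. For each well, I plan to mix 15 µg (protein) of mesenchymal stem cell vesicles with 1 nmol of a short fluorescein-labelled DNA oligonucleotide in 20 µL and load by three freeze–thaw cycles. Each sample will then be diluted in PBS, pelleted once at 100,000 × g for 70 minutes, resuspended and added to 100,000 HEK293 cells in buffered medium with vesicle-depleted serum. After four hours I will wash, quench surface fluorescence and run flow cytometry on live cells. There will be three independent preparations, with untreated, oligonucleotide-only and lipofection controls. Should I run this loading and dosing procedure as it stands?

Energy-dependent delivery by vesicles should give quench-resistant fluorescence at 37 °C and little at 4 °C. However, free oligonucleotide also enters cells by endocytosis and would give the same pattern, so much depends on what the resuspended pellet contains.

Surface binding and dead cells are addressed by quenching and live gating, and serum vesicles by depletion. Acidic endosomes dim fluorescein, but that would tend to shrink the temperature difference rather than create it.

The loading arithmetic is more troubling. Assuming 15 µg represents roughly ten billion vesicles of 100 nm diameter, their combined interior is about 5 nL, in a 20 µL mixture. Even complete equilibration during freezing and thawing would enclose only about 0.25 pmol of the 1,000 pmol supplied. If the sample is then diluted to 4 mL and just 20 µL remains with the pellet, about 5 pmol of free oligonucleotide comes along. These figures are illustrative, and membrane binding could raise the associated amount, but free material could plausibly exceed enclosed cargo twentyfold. Yet even that comparison assumes every vesicle ends up back in the sample. A few nanolitres of material must be collected from millilitres of PBS and resuspended more or less blind, so the real question is whether the pellet will contain a usable dose at all. Free DNA can be measured with a control, whereas missing vesicles leave nothing to compare between temperatures. Further purification would only offer more chances to lose them.

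Arithmetic takes me no further than that suspicion. What has been found experimentally is that one ultracentrifugation of about 15 µg can all but erase the vesicle-bound fluorescence. This is not widely tested, and lost vesicles have not been firmly distinguished from released cargo. A quick flow reading of vesicles captured on aldehyde/sulfate latex beads, before and after a trial spin, would show whether yours behave that way.

I would therefore omit the dilution and centrifugation. Freeze and thaw in a medium the cells tolerate, then put all 20 µL into a well with a final volume of 250 µL. Match the oligonucleotide-only wells to the full input, 4 µM, in both the warm and the cold plates, and credit the vesicles only with fluorescence beyond those wells.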